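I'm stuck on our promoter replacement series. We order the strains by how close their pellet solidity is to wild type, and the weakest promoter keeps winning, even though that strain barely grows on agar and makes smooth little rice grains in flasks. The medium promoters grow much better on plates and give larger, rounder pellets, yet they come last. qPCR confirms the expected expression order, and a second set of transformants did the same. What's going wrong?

Your strains are probably fine, and the trouble is ranking them by solidity. Solidity is the pellet's area divided by the area of its convex hull, so it measures how ragged or indented the outline is and ignores size and elongation. A little rice grain with uniformly stunted hyphae can score close to 1, just like a smooth sphere, while a large round pellet loses marks if normal hyphae return in patches. If your wild type is fairly smooth, the sickest strain can therefore win and partly rescued ones come last. The qPCR and second set of transformants both argue against a construct problem.

You can sort this out with the images you already have:

- Overlay the outlines and convex hulls on about ten pellets per strain. I'd expect the hulls to hug the rice grains and stretch across tufts on the medium strains.

- Check for touching pellets, debris or pale edges that have been thresholded badly, since these also lower solidity. Correct the segmentation if needed, and rerun every strain with the same settings.

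- Plot diameter, aspect ratio and solidity separately against measured expression, with wild type marked on each. The weakest strain should now stand out as small and elongated.

For the ranking, I'd use dry weight or colony growth rate to measure restored growth, and closeness to wild type in diameter, aspect ratio and percentage of fungal area in pellets to measure restored pellet form. Keep solidity as a description of the surface. Be wary of switching to a combined score such as morphology number, because better roundness and a rougher edge can cancel out. Fix your criteria before the next run, and use at least three flasks per strain with matched spore inoculum and harvest time, treating each flask as one replicate.

If the medium strains are still rougher than wild type with accurate outlines, that may be real partial rescue. Damage also roughens edges, so check under the microscope that the tufts are healthy hyphae. Compare the strains' expression with the native level, and try a stronger promoter if it falls short.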